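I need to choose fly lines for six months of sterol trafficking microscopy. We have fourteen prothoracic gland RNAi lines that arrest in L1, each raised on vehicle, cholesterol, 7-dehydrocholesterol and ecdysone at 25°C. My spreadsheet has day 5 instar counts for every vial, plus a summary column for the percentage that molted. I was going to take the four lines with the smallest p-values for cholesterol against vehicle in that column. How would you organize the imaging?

Rebuild the shortlist before booking the microscope. Your summary column pools L2 with L3, and a gland with many weakened enzymes can often manage one molt when given more cholesterol. Such a line could top your ranking with normal trafficking.

Return to the raw counts and take the L3 fraction per vial. For each sterol, divide its gain over vehicle by ecdysone's gain over vehicle. Set aside lines with few L3 on ecdysone for troubleshooting. There is no validated threshold, so use the spread among vials to judge which ratios approach one.

Image lines whose cholesterol ratio is near one and which then complete development on cholesterol, as an npc1a knockdown run alongside should. Poor rescue by cholesterol but full rescue by 7-dehydrocholesterol points to the conversion between them. Lines fully rescued only by ecdysone need 5β-ketodiol and 5β-ketotriol feeding to distinguish a sudden late step from the gradual improvement expected of general weakness. Confirm the latter with ring gland transcripts.

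If fewer than four lines qualify, image fewer.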